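An assay misses real events when its signal needs something else to happen too. In plant roots with blocked autophagy, proteins can lose their fluorescent spots while remaining on membranes, possibly because they are spread too thinly to see. The microscope demands clustering as well as binding.

Likewise, bacteria engineered to need a cell-wall ingredient sometimes mutate free of that need, but ordinary agar undercounts them, probably because fragile mutants burst. The plate demands a colony as well as escape.

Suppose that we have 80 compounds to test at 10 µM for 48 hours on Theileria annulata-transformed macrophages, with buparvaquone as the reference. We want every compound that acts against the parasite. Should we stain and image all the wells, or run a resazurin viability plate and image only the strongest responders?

The second route judges one organism by another's response, so activity that provokes no response disappears. Parasite loss corresponds to binding or escape, and host arrest to the spot or colony. Prescreening would shorten our hit list unfairly.

A compound can lower Theileria load about as much as buparvaquone while host cells grow normally for days, possibly sustained by the remaining parasites. Image everything before calling anything inactive.

1. Include vehicle and 50 ng/mL buparvaquone controls.
2. Stain with DAPI and for the parasite nuclear marker H3K18me1.
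3. Count parasite nuclei in at least 50 cells per condition, in three experiments.
4. Call hits on reduced nuclei per cell, without requiring host inhibition.
5. If host numbers also fall, test toxicity on uninfected cells.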